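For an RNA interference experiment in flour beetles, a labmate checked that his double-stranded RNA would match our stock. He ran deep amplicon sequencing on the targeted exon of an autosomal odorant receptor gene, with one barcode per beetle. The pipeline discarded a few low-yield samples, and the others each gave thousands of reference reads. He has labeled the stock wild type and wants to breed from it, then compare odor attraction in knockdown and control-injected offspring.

Amplicon reads come only from chromosomes that carry both primer sites. If a deletion removes either site, a heterozygous beetle still yields thousands of perfect reads from its other chromosome. A homozygote yields almost nothing and is filtered out. Greater depth does not help, and read totals after endpoint PCR and library normalization are not reliable copy counts.

This matters for a knockdown as much as for a knockout. Beetles already lacking the gene would look affected in the control group and would have no functional transcript to lose in the treated group, so the receptor would seem less important than it is. Nothing yet proves that our stock has a deletion, but the wild-type label needs these checks.

1. Retrieve the discarded samples. Test them and virgin candidates of both sexes for the target exon, an adjacent exon and an unlinked locus. Persistent target failure in otherwise amplifiable DNA is a possible genotype.
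2. Outline any gap with further amplicons, confirm it by sequencing cDNA across the flanking exons, and maintain affected beetles in their own jar.
3. Gauge the hidden fraction. With random mating, q is the square root of the homozygote frequency, and 2q(1−q) is the carrier frequency. A lack of homozygotes in a small sample is inconclusive.
4. Most importantly, demand two copies in each parent. Locally validated quantitative PCR against a single-copy autosomal gene should give about 1 for intact beetles and 0.5 for carriers. Alternatively, cross a male candidate to a deletion homozygote and genotype n offspring. Any offspring lacking the exon exposes him, and a carrier escapes with probability 0.5ⁿ, about 0.4% for eight.
5. Set up single pairs of cleared beetles, and recheck copy number and odor attraction in their progeny before mixing families.

Both injection groups should then come from those families.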